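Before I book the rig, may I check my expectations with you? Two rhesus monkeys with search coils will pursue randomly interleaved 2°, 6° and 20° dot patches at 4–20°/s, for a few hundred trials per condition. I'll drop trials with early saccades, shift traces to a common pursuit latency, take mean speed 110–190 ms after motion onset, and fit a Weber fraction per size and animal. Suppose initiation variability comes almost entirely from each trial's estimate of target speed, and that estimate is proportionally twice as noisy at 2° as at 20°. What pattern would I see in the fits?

Let's follow one trial from the monkey's side. It is fixating, with no way to know which size or speed comes next, so its preparation is on average the same across conditions. The patch moves, its visual system estimates the speed, and about 100 ms later its eyes accelerate. Feedback from that movement needs roughly another visual delay to act, so at 110–190 ms we are still mostly watching the response to the original estimate.

We can write eye speed as a gain multiplied by that estimate. The monkey may well respond less vigorously to a small patch, so could lower gain hide the extra noise? Under your assumption it cannot, because gain scales the mean and standard deviation equally and cancels in their ratio. We just need to fit against measured mean eye speed. A constant floor from fixation and recording noise could matter for the slowest responses, but you have stipulated that other sources are small, and an intercept would absorb it.

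We should also ask whether processing discards the variability we want. A badly underestimated speed might provoke a saccade or an apparently late start, so exclusion and alignment could trim the noisier condition more. To erase a twofold difference, though, they would have to remove about three quarters of its variance while sparing the large patch. Ordinary trial losses and time shifts are unlikely to approach that.

So in each animal we should see variance rising with squared mean speed, about four times as steeply at 2° as at 20°. The fitted Weber fraction, expressed as standard deviation over mean, should be about twice as large at 2°. The 6° value will probably lie between them, although your assumption doesn't fix it. A few hundred trials per condition should resolve that pattern comfortably.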